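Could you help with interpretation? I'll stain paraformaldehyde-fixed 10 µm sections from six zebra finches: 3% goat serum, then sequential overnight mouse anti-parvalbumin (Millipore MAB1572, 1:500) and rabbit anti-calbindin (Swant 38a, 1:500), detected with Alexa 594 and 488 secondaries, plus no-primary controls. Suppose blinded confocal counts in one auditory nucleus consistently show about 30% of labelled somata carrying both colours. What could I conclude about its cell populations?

Double immunofluorescence identifies each protein through its own antibody. With mouse and rabbit primaries, species-specific secondaries and well-separated dyes, the two channels are essentially independent, and thin confocal sections distinguish one double-labelled soma from two overlapping cells. Your no-primary controls will reveal autofluorescence or nonspecific secondary binding.

Those controls don't test the primaries, so could they be recognising something else in a finch? To create your result, an unintended protein would have to produce convincing somatic staining in nearly a third of labelled cells. Both targets are well conserved in birds, and these are standard antibodies used across vertebrates. The most plausible alternative target is calbindin's relative calretinin, but weak cross-binding would tend to give dim staining. If you count clearly filled somata alongside clearly negative neighbours, it is an unlikely explanation for an overlap this large.

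You could therefore conclude that parvalbumin and calbindin immunoreactivity mark partly overlapping populations in this nucleus. About 30% of labelled cells contain both, and about 70% contain detectable amounts of only one. Provided both kinds of single-labelled cell occur, that gives three neurochemical groups: parvalbumin only, calbindin only and double-positive.

Report the proportion in each group for every bird, with the mean and spread across the six birds. Also give the fraction of parvalbumin cells that contain calbindin, and the reverse, since these can differ considerably. The 30% refers to cells labelled with at least one marker, and expressing it as a share of all neurons would require a total neuronal count. Whether the groups differ in transmitter, connections or firing is a separate question, though comparing soma size and position in your existing images would be a useful start.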